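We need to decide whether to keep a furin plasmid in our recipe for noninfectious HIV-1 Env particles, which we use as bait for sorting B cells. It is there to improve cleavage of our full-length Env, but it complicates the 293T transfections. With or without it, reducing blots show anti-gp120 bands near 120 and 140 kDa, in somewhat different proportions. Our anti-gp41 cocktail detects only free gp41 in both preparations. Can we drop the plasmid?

Most people would first look for gp160 on the cocktail blot, find none in either lane, and declare furin unnecessary. However, such cocktails can give strong free gp41 staining while missing precursor, and precursor can run at 140 kDa. Your upper band is probably the very material you added furin to remove. Calling it gp120 would score both recipes as completely cleaved and erase any difference.

1. Identify that band before deciding anything. Verify that your Env contains the epitope for 2F5, an antibody to the membrane-proximal external region, and probe both preparations at 2 µg/ml. Add lanes of known gp160 and particles lacking Env. A specific upper-band signal supports precursor even when weak, provided the lower band is unstained. An absent signal is uninformative unless a comparable gp160 load is detected.

2. Strip the glycans from denatured, reduced samples with PNGase F, making sure digestion finishes, and detect with anti-gp120. Expect about 60 kDa for gp120 and 90 kDa for precursor. Avoid Endo H, after which both may lie near 90.

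3. Seek corroboration with GNA and AAL lectins at about 2 µg/ml. GNA tends to prefer the mannose-rich upper band. AAL often prefers the lower but can bind both.

4. If the assignment holds, compute lower/(lower + upper) for each recipe from unsaturated anti-gp120 bands after background subtraction. Do not use gp41 intensities. Compare independent preparations handled alike, because shedding, transfer and antibody binding all affect the ratio.

Keep the plasmid if it reproducibly raises that fraction enough to matter for your sorts. If it does not, you can drop it, but describe the bait as a mixture while precursor remains. Some of that precursor may be on vesicles that purify with the particles.

Support for this cocktail failure is slim and its cause is unknown, so let your own checks determine whether it applies.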